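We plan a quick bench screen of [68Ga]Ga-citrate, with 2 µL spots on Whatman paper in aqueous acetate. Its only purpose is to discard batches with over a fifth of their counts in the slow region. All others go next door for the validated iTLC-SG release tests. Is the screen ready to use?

You're sorting species by mobility alone, which undercounts an impurity if part of it moves with the product. That may well happen here: on paper in acetate, free gallium can run at Rf 0.95, with the citrate, as well as at 0.2. The evidence varies by lab, and anyone releasing batches on paper should check with plain eluate.

For that error to do harm, however, a good reading must be taken as proof of a good batch. You act only on bad readings. Concealed gallium would make a rejected batch worse still, and any poor batch that slips through meets iTLC-SG, which separates the two.

Go ahead as planned. Correct for background and decay, discard anything with over 20% in the slow region, and send the rest next door.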